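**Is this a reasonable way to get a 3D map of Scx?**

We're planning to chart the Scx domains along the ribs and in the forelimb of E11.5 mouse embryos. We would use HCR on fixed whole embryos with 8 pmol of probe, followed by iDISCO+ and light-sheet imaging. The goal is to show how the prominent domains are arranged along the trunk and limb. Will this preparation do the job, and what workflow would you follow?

Yes, it will. With 8 pmol of probe, double the usual 4 pmol, Scx is obvious in E11.5 ribs and limb in whole mount.

The place where this preparation misleads is the face. At the same age and probe dose, the jaw looks negative, although unfixed frozen sections imaged by confocal reveal low facial Scx. Someone dating facial expression would need those sections. Your targets are the ribs and forelimb, where the signal is clear, and keeping the embryo intact is an advantage for seeing how the domains are arranged.

I would proceed like this.

1. Collect the embryos at E11.5 and check their stage. Dissect gently so that the body wall and limb buds keep their shape.
2. Fix and permeabilize them according to your standard whole-mount HCR protocol.
3. Prehybridize, then hybridize with 8 pmol of Scx probe in your protocol's usual volume. Process one embryo without probe to show the background.
4. Wash out the unbound probe. Snap-cool the two amplifier hairpins separately, combine them in amplification buffer, and incubate the embryos in the dark.
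5. Wash away the excess hairpins and clear the embryos with iDISCO+.
6. Mount each specimen so that the trunk and forelimb are unobstructed. Collect light-sheet stacks through both regions, using the same settings for the no-probe embryo.
7. Outline the domains that stand above background, and describe their positions along the body axis and the axes of the limb. Check that the pattern repeats among embryos.
8. Give the stage, probe amount, clearing method and microscope in the figure legend, and label the structures as Scx expression domains.

There is no need to add cryosections for this map. Run the whole mounts as you have planned them.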